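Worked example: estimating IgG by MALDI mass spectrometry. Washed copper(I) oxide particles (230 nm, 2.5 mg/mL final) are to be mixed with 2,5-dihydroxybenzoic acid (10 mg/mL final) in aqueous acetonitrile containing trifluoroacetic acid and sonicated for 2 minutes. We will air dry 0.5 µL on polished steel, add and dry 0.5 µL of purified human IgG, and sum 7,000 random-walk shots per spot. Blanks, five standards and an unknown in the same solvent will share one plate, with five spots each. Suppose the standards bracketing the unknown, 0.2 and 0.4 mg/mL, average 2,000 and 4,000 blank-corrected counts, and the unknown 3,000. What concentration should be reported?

The unknown can be read from the standards provided that a given concentration of IgG produces the same average signal in both. They contain the same purified protein in the same solvent and share a matrix preparation and plate, so their ionisation and detection should be comparable.

One might worry about uneven drying, because dihydroxybenzoic acid tends to form crystals with "sweet spots" that give much more signal than their surroundings. That would matter if we fired at a few hand-picked positions, or if the unknown dried systematically differently from the standards. Here, the random walk samples many positions, and five spots provide 35,000 shots per sample. Rich and poor patches are averaged within each spot, while averaging five independent spots cuts the remaining random error by a factor of √5, or about 2.2. For illustration, a spot-to-spot variation of 15% would leave roughly 7% uncertainty in each mean signal. Nothing in the preparation favours the unknown over the standards, so patchiness adds some scatter without pushing the estimate in either direction.

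The bracketing standards also support a straight-line interpolation. Doubling the concentration from 0.2 to 0.4 mg/mL doubles the blank-corrected signal, giving a slope of:

(4,000 − 2,000) / (0.4 − 0.2) = 10,000 counts per mg/mL

The concentration of the unknown is therefore:

0.2 + (3,000 − 2,000) / 10,000 = 0.3 mg/mL

No correction for spotting is needed, because standards and unknown were applied in equal volumes to equal amounts of dried matrix. The uncertainty to quote would come from the replicate spots and the calibration.

**Report an IgG concentration of about 0.30 mg/mL.**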